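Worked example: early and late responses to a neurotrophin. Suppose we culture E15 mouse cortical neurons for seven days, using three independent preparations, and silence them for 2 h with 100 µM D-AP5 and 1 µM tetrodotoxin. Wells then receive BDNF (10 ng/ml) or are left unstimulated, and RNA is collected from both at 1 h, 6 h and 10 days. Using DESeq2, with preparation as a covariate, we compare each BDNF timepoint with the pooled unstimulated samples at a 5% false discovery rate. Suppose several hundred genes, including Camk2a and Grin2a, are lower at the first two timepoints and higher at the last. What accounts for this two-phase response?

Look first at what goes into your reference. The 1 h and 6 h controls are about seven days in vitro, whereas the 10-day controls are about seventeen. Camk2a and Grin2a normally rise substantially over that interval as neurons mature. Pooling therefore creates a baseline too old for the early samples and too young for the late ones, and the preparation covariate cannot correct it.

For illustration, suppose a gene has expression of 1, 1 and 4 at your three times, with no BDNF effect. The pooled control averages 2, so treated samples appear halved early and doubled late. Ordinary maturation is readily large enough to do this across hundreds of genes. BDNF could have real effects on maturation too, but this comparison cannot separate them.

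The two phases are most likely an artefact of pooling controls of different ages. Refit with preparation, time, treatment and a time-by-treatment interaction, comparing BDNF with unstimulated wells at each timepoint. You should see the same genes rise in the controls alone, and much of the reversal disappear. Call a gene biphasic only if it is still lower early and higher late against its own time-matched controls.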